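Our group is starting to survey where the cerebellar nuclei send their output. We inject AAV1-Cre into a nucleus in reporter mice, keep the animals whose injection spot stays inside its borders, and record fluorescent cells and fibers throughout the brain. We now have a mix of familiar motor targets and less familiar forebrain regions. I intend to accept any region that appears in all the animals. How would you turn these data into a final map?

Add a check of the parabrachial nucleus before accepting anything new. It surrounds the superior cerebellar peduncle and can become infected while your spot looks contained. Minimal Cre turns the reporter fully on, so parabrachial targets look convincingly cerebellar. The same leak can repeat across animals and pass your consistency rule.

Track the peduncle forward and survey the full ipsilateral parabrachial nucleus, external lateral part included, plus adjacent cerebellar, vestibular, and cochlear nuclei. Reporter alone is ambiguous because parabrachial neurons also receive cerebellar input. If your Cre is GFP-tagged, hold imaging settings constant: nuclei as bright as the injection core suggest infection, while dim ones like those in ventrolateral thalamus suggest transfer.

Treat reuniens cells and dense central or basomedial amygdala fibers as warnings. Remove animals with substantial parabrachial infection or strongly labeled parabrachial pathways. The evidence is qualitative and the route inferred, so log trace infection and check whether surprising targets follow it.

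Retain conventionally established targets. Mark other regions with parabrachial input as unresolved until independently confirmed, for instance by retrograde tracing.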